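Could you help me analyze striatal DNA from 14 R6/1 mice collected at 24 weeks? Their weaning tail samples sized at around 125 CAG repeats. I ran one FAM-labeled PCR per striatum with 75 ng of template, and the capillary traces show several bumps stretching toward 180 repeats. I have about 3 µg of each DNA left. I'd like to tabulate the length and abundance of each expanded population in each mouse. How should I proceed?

Go back to the DNA first, because your table needs independent PCRs from all 14 mice. Although 75 ng holds about 10,000 genomes, local bumps change position and height between reactions, possibly because only a small fraction of long templates amplify. Fitting your present traces alone could turn chance features into populations.

1. Choose a few representative samples and amplify each about eight times. Inject one product repeatedly to measure instrument noise separately. Direct evidence for the variability is limited, so this pilot tells you how large it is in your assay.
2. Give every mouse at least three to five PCRs, each with its own capillary run. These counts are starting suggestions. Raise them to n = (s/d)² where needed, using the pilot standard deviation s and your desired standard error d. If s were 1.5 repeats and d were 0.5, you would need nine.
3. Take inherited length and baseline width from each weaning tail trace. Expect a standard deviation near two repeats. The individual teeth within a cluster include stutter and should not be counted as populations.
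4. Divide each striatal trace by its total area. Fit Gaussians to the envelope until they explain about 98% of that area.
5. Match components between a mouse's reactions, with a tolerance well below the spacing between peaks.
6. Tabulate mean position, height and area, each with its standard deviation, and state how many reactions contained the peak.
7. Flag anything that appears erratically or disappears from the averaged trace. Where little survives, give that mouse's averaged distribution and expanded fraction.
8. Repeat some samples at about 225 ng. Real peaks should hold their positions, while sampling bumps should move or flatten.
9. Amplify known mixtures of two repeat lengths before interpreting area as abundance, since longer alleles are underrepresented.

Even if bumps are similarly spaced across your cohort, that does not validate any particular peak in one mouse.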